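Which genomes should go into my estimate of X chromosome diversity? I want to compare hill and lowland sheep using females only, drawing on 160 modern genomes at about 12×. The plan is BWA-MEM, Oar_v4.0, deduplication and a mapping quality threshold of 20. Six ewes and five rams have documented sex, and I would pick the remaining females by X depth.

Calibrate your selection first, or you could discard most of your ewes. Here X coverage divided by mean autosomal coverage (Rx) is about 0.75 for females, beneath the human 0.80 threshold, and slightly over 0.4 for males.

Plot your eleven documented animals. If they agree, provisionally take lower 95% bounds above 0.65 as XX and upper bounds below 0.50 as XY. The bounds are Rx ± 1.96 × SD/√26, using the SD of X's ratios to each autosome.

A miscalled control would make me reconsider, and controls near 1.0 and 0.5 would send me back to conventional thresholds. Otherwise, estimate diversity from that XX set.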